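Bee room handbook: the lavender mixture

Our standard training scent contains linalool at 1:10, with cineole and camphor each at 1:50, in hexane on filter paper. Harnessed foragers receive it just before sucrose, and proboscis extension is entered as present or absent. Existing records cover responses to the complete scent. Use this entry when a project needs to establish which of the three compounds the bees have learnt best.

1. **Prepare all three compounds at 1:500, 1:50 and 1:10.** The 1:500 level matters most, because at training strength even weak memories can produce extension.
2. Verify learning and discrimination at 1:500 in other bees, to exclude detection failure.
3. Pilot the series, since the tenfold margin has narrow support. Go lower if everything matches the mixture, or try an intermediate dilution if all responses vanish.
4. Condition at least 30 bees, allowing for dropouts. Give three trials ten minutes apart and another next morning.
5. Test unrewarded, weakest first, randomising compounds within levels to spread order effects. Use separate groups per dilution if accumulating training matters.
6. Between tests, reward the mixture for 0.5–1 second, limiting both extinction and satiation. Exclude and report bees that stop responding to it.
7. Repeat with each compound dominant and with equal ratios, to see whether any advantage follows concentration.
8. Run Cochran's Q, then nine McNemar comparisons against the mixture at 0.0056. Include proportions, because nonsignificance does not establish equal learning.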